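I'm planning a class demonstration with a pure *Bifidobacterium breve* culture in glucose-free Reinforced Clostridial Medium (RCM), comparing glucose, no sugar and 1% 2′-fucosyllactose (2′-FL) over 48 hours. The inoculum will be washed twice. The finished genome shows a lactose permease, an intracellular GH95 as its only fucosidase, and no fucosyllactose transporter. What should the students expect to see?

Sugar carried over from the starter needn't trouble you, given the washes. A strain with a relevant gene, tested in just one broth, does make me pause, because culture conditions can keep a real ability out of sight. *Clostridium perfringens*, whose GH95 is predicted to be secreted, can look negative on 2′-FL in RCM and still consume it in yeast-Casitone medium, for reasons unknown.

But there must be an ability to conceal, which means that enzyme and sugar must be able to meet. Your strain keeps its enzyme inside and has no transporter to bring 2′-FL in.

Expect good growth on glucose, and a 2′-FL curve close to the no-sugar one. Run it in RCM as planned, and let the students take that negative at face value.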